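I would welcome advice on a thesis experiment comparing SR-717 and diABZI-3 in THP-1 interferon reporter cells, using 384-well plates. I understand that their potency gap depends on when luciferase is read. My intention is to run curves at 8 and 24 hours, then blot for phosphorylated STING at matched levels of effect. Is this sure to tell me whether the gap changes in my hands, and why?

Yes, complete curves at two times will show whether the gap changes beyond your experimental error. Expect a large change, with diABZI-3 ahead at both readings and about 70 times further ahead at the second. Nearly all of that comes from its own EC50 dropping some two orders of magnitude. The blots are a reasonable way to pursue the cause, though they may leave you short of a full explanation.

Put your effort into the curves first. Prepare matched plates for the two readings in three independent experiments. Use the spare wells to extend the series, especially toward low diABZI-3 concentrations, so that a 100-fold shift still leaves both plateaus in range. Fit each curve and divide the EC50 for SR-717 by that for diABZI-3. Take logarithms and compare the two times with a paired test across experiments.

If the ratio changes, record both values with their hours, and add a reading beyond 24 hours to learn whether it is still climbing.

Next, try dosing each compound at its EC80 and collecting lysates from 0.5 to 6 hours, at half-hour intervals around the peaks. State whether those doses came from the early or late curves, since the choice greatly alters the diABZI-3 concentration. With effect matched, phosphorylation crests about an hour later for diABZI-3.

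The odds are good that this delay accounts for some of the widening, with more persistent exposure or signaling as a possible further contributor. Your blot cannot say whether the delay comes from a partly inhibited STING assembly or just from slow entry or binding at the much lower diABZI-3 concentration.

Go ahead with the design. In the thesis, present the timed ratios as your result and slower onset as a likely contributor, and make no claim about binding mode from the lag.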